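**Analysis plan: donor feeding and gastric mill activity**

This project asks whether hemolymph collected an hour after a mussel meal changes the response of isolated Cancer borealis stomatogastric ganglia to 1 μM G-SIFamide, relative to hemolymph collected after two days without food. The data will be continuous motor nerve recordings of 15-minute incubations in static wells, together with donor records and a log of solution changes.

The conventional analysis pairs both conditions within each ganglion, which assumes that the first treatment washes out. Here, one incubation with peptide in hemolymph nearly abolishes subsequent gastric mill activation for hours. Balancing the order would only shrink any true difference, and the pyloric response, which is spared, cannot certify recovery.

**Allocation.** Each ganglion will be randomized to one feeding state.

**Eligibility.** Only its first peptide-in-hemolymph incubation will count. Previous exposure to 10 μM peptide in saline will disqualify it, whereas a 1 μM saline control will not.

**Scoring.** We will omit 60 seconds and label the next four 200-second windows rhythmic, irregular, or nonrhythmic. Rhythmic windows must show recurring inferior cardiac (IC) bursts of at least one second, pyloric interruptions, and coordinated lateral gastric, anterior median, and dorsal gastric activity. Because dorsal gastric timing varies, alternation will not be required.

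**Inference.** We will compare rhythmic fractions (rhythmic windows divided by four) and long IC burst counts between groups, with ganglia as replicates. Windows are correlated, and responder counts approach a ceiling. The feeding effect remains uncertain, so we will report confidence intervals.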